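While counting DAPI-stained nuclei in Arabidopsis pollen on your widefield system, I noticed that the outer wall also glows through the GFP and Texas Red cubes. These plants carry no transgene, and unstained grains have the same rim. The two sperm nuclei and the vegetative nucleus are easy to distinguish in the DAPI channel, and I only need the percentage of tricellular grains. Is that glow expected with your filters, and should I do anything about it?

Yes, that glow is expected with standard GFP and Texas Red cubes, and you don't need to do anything about it. The outer pollen wall, the exine, contains sporopollenin and associated phenolic compounds that fluoresce across a broad range of wavelengths. Seeing the same rim on unstained, nontransgenic grains confirms that it's autofluorescence. Since you can distinguish all three nuclei, it won't affect your percentage.

You can carry on using the DAPI channel alone, with a few habits to keep the count reliable.

1. Focus through each grain before scoring it. The two small, bright sperm nuclei can sit on top of each other or in different planes, making a tricellular grain look bicellular. If you score from saved images, take short stacks at 1 to 2 µm spacing.
2. Choose fields in brightfield, so that you aren't drawn to well-stained grains. Record collapsed grains and those without visible nuclei separately, and be consistent about including them in the total.
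3. Sample freshly opened flowers each time, since young buds contain pollen that hasn't finished dividing.
4. Count about 200 to 300 grains per plant from at least three plants per genotype or treatment, and calculate a percentage for each plant. Healthy wild type should be almost entirely tricellular.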